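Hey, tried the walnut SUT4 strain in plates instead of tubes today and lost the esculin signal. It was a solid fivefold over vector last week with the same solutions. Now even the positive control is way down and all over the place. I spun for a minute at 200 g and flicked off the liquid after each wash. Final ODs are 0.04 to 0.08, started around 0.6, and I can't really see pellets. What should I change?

You're losing the cells in the washes. Your ODs have dropped about 90%, and a minute at 200 g leaves a loose pellet that flicking throws out.

Spin at about 2,000 g for five minutes, within your plate's rating, in V-bottom or round-bottom plates. Pipette the liquid off from the side, leaving 20 µl or so, and add a wash to clear the extra carryover. Then resuspend, transfer to a black, clear-bottom plate and read fluorescence and OD.

Try a few positive control and vector wells first, alongside tubes, aiming to keep about 80% of the cells. If recovery stays poor, wash in tubes and just read in the plate. I'd rerun today's samples, since those ODs are too low to normalise reliably.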